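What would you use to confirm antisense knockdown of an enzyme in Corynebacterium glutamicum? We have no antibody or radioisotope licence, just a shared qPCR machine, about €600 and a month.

I'd use an enzyme activity assay if a simple one exists, because antisense can block translation without lowering mRNA.

1. In week one, order substrates and grow three or four independent cultures each of knockdown and empty vector, treated identically.
2. In week two, bead-beat cells harvested at matched OD and compare initial rates per mg protein. Include a no-substrate blank and check that doubling the extract doubles the rate.
3. Keep the last fortnight for repeats.

Without a practical assay, use RT-qPCR, which should just fit your budget with TRIzol and small reagent packs. Bead-beat, treat with DNase, include no-RT controls and normalise to two stable reference genes. Place one primer well inside the antisense region and one outside, so you measure that site without counting the antisense itself. Downstream RNA can survive and hide knockdown, though not in every system, so check with a second pair there. If mRNA is unchanged at both sites, ask a proteomics facility about targeted mass spectrometry.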